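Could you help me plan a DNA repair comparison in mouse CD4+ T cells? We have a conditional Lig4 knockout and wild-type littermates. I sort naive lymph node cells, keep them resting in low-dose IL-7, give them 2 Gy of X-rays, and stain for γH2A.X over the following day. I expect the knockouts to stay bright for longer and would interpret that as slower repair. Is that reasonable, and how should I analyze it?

The enzyme you have deleted, ligase IV, seals breaks that already exist. That makes your interpretation reasonable.

A repair mutant can stain misleadingly low when the missing enzyme normally creates breaks and the controls are dividing vigorously. Proliferating Apex1-knockout T cells are the example: they can be dimmer than wild type while accumulating uncut abasic sites. Reports on that effect are mixed, so check it directly if you ever use that line. In your experiment, X-rays make the breaks in both genotypes, and resting controls have little replication signal. Go ahead with an ordinary recovery curve.

1. Split cells from each mouse into irradiated and sham-treated portions, using several mice per genotype. Keep cell density and handling the same.
2. Collect both portions at 30 minutes and at 2, 6 and 24 hours. The first sample captures the response near its peak, and the later ones follow recovery.
3. Apply a fixable viability dye, then fix and stain for γH2A.X, cleaved caspase-3 and DNA content. Acquire everything with identical settings.
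4. Gate on live, caspase-negative single cells with unreplicated DNA. Resting lymphocytes die readily after irradiation, and apoptotic DNA fragmentation produces its own intense staining. Record the fraction lost at each time.
5. Subtract the matching sham median from each irradiated median. Divide this difference at each later time by the difference at 30 minutes to obtain the fraction of signal remaining.
6. Compare those fractions between genotypes, treating each mouse as one replicate. Also confirm that the early responses are broadly similar.

Expect wild-type staining to decline toward baseline and knockout staining to persist, because resting cells rely mainly on end joining to repair double-strand breaks. If you see that pattern, report it as evidence of delayed repair. You do not need an abasic-site assay to support that conclusion.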